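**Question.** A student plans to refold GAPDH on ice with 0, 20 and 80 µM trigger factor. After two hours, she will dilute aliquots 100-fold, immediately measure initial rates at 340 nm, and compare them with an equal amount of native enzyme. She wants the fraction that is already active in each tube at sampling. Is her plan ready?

**Model answer.** A single early reading misleads when it stands in for an eventual outcome, as when leaves slowly making a bioplastic are harvested on a fluorescent reporter's schedule and judged unproductive. Here, chaperone-bound subunits can be nearly folded yet assemble only after a lag, so total recoverable yield would require the later, steepest linear slope.

Her question, though, concerns enzyme that is active at the moment of sampling. Subunits that assemble afterwards in the cuvette should be excluded, and initial rates exclude them. The plan is ready. She should divide each blank-corrected initial slope by the blank-corrected native slope and report that fraction.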